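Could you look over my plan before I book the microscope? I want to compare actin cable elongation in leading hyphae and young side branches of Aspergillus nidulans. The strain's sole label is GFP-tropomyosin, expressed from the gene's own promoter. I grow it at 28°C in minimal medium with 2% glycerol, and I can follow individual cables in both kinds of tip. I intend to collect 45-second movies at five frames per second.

Go ahead on glycerol with those settings. The carbon source becomes a concern when Lifeact is expressed from alcA, where derepression alone makes enough probe to stabilize cables and slow them severalfold. That is when you would turn expression down using 2% threonine with 0.01% glucose. You have tropomyosin under its native promoter, so there is no Lifeact to reduce and no alcA to tune. Film both tip types in each chamber, select cables that remain sharp, divide their extension by its duration, and compare the groups across several cultures.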